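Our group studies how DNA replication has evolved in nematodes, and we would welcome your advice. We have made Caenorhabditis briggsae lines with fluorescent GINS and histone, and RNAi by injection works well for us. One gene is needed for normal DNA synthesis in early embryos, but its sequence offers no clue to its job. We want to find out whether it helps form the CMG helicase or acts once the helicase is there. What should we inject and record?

The customary experiment would add npl-4 RNAi to prevent unloading and then examine CMG in mitosis. A loss would be ambiguous, because in C. elegans the activator SLD-2 is also needed for a strong mitotic signal. Looking directly after meiosis can resolve this, but I cannot assume that it transfers to your species.

1. Establish that replication starts on condensed chromosomes. Check for early EdU incorporation and for delayed decondensation after cdc-45 RNAi. Without this, the readout does not apply.
2. Inject candidate RNA alone. Compare with uninjected animals, cdc-45 RNAi to prevent assembly, and an mcm-10 deletion, after checking that it is viable and delays activation in C. briggsae.
3. Start filming the pronucleus nearest the polar body when meiosis II ends, well before migration. Record how long condensation lasts and how bright chromosomal GINS is against the nucleoplasm. Derive thresholds from your own controls.
4. Make the central distinction in embryos that decondense late. Absent GINS indicates an assembly defect if licensing and nuclear GINS are unaffected. Persistent GINS, accompanied by CDC-45, suggests an activation defect.
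5. Corroborate the latter. Early EdU uptake should fall, as it also would with failed assembly. Strongly blocked embryos should lack TIM-1 accumulation and show few RPA foci compared with rnr-1 RNAi. See whether the candidate requires CDC-45 or GINS for binding, as expected of an activator, slowing activation if necessary to catch it.
6. Pursue negative results. For poor knockdown, use an endogenous GFP tag and GFP RNAi, verify depletion, and change to validated mCherry reporters, taking particular care with CDC-45. For redundancy, look for an extended delay with CMG accumulation in the mcm-10 mutant. Inspect AB segregation even if the first division succeeds.

Should the gene be indispensable for forming CMG, these movies cannot show whether it also acts afterward.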